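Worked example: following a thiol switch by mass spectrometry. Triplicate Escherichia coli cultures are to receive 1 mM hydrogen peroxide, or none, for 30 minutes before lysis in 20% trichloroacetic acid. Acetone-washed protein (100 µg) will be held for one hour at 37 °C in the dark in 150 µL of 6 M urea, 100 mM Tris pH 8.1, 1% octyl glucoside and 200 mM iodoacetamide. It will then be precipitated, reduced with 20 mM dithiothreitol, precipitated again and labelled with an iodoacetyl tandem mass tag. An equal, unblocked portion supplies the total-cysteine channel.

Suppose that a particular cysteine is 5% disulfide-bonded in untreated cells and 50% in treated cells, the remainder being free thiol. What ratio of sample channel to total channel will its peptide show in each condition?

Trichloroacetic acid denatures proteins and protonates their thiols, freezing the redox state at lysis. Iodoacetamide then caps the free thiols permanently while leaving disulfides intact. Dithiothreitol opens those disulfides and is removed by precipitation, so only the formerly oxidised cysteines receive the tag. In the unblocked portion, every copy is available for tagging after reduction. The ratio of sample to total is therefore the oxidised fraction.

This depends on complete blocking, since any missed thiol would be counted as oxidised. Here, 100 µg of protein holds roughly 10 nmol of cysteine against 30 µmol of iodoacetamide, an excess of about 3,000-fold. With the protein unfolded at pH 8.1, capping is essentially finished within minutes, well ahead of air oxidation.

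The peptide will show a ratio of **about 0.05 in untreated cells and 0.50 in treated cells**, a tenfold rise. Because each condition has its own total channel, these values hold even if peroxide changes the abundance of the protein.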